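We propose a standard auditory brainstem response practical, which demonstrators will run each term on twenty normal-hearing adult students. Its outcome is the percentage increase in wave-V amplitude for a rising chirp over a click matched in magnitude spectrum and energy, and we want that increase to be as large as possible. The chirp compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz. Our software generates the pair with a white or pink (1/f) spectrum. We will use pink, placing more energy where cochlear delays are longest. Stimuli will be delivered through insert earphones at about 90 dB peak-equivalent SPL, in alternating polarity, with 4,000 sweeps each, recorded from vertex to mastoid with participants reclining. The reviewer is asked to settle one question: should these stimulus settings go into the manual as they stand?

Your reasoning for pink is sound as far as it goes. The formula gives about 8.3 ms at 250 Hz, 4.5 ms at 1 kHz and 2.5 ms at 4 kHz, so low frequencies have most to gain from realignment. That assumes, though, that each frequency mainly excites its own cochlear place.

Most of the setup does not trouble me. Insert tubing delays both stimuli equally, and the earphone filters both alike. Alternating polarity cancels stimulus artefact and the cochlear microphonic while largely preserving wave V. Reclining participants, that montage and 4,000 sweeps should give measurable responses.

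The low frequencies do something else, however. They travel through the base of the cochlea and, as level rises, excite it too. In a click, that excitation coincides with the high-frequency drive. In a rising chirp, it arrives several milliseconds early and can spread out or adapt the basal response before the high frequencies arrive. This costs the chirp specifically, which directly reduces your percentage, and pink weighting strengthens the very components responsible.

Is your level high enough for that to matter? For a conventional click, 90 dB peak-equivalent SPL is typically about 55 to 60 dB above normal threshold, around where the chirp advantage starts to decline. If the figure refers to the chirp, the energy-matched click peaks higher still. I would expect some advantage to remain, but pink could lose as much through spread of excitation as it gains at the apex, and the delay formula cannot settle that balance.

I would not put these settings in the manual as they stand. First run white and pink pairs in a handful of volunteers, at the proposed level and 20 dB lower, and adopt the combination with the largest repeatable increase and a clearly measurable click response. I am fairly confident that the lower level will help, but much less sure which spectrum will win.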